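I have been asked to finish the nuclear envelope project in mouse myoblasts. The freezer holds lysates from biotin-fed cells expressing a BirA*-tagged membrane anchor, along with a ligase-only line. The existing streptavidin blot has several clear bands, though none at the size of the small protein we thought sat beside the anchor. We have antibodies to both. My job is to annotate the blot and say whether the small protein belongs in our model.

These bands arise when the ligase releases activated biotin, which reacts with accessible amines, mainly lysines, within roughly 10 nm. Intensity is therefore approximately the amount nearby × a proximity factor × the ability to accept biotin. If that last factor is tiny, even the closest protein can be invisible. I cannot remove ours from the model on this blot alone.

First, I will look up whether either protein has been labeled well by any nearby ligase. For a known poor substrate, I would expect a weak fusion, almost no endogenous band, and brighter neighbors. Dictyostelium γ-tubulin behaves that way, but it cannot tell me how mouse proteins behave. Without such information, I will provisionally expect the fusion to dominate.

Second, I will run the ligase-only lysate to mark nonspecific labeling and naturally biotinylated carboxylases.

Third, I will blot one wide lane, cut strips, probe them separately with streptavidin and each antibody, and realign them. An antibody band with nothing beside it means the protein is there but undetectably labeled.

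Fourth, if the fusion is faint, I will judge it by its envelope localization and its labeling of others above background. If it labels nothing, I will check expression, enzyme activity and biotin supply.

Fifth comes the step that deserves most of my time: putting the ligase on the small protein. I would also need this for any partner hidden under the fusion band.

Finally, I will read both directions together. Strong, specific anchor labeling would support proximity. If the new fusion and its endogenous counterpart also stayed faint, poor biotin acceptance would be the likely explanation. Good self-labeling would send me back to tag position and abundance. If neither direction worked, I would mark the relationship unresolved. None of these outcomes would measure distance or affinity, or prove direct binding.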